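Skimming the literature on blood vessels grown in chips, I could easily decide that more tumour-conditioned medium makes a better tumour model, since the markers keep rising. But when it makes up a high proportion of the feed, the vessels become too distorted to carry fluid reliably, probably from overstimulation. Cells in a flat dish can't reveal that.

The general point is that a dose chosen in a simplified test can damage a function that the test leaves out. Now for next week's job.

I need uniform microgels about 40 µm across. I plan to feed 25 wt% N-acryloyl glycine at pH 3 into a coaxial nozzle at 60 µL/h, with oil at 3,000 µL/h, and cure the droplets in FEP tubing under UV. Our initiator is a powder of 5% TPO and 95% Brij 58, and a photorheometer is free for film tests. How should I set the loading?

A film is my flat dish. Its gel time, like the tumour marker, could look excellent at a dose that spoils the device's real task, which for me is shedding equal drops. The mechanisms differ, though. This powder is mostly surfactant, which lowers interfacial tension and probably tips dripping into jetting. Even 0.1 wt% can give small particles of widely varying size, so choosing a comfortable film dose could cost me the batch.

I'll use the films only to find the lowest loading that gels reliably, stepping down tenfold each time. I expect about 0.001 wt%, made by dispersing 10 mg of powder in 10 g of water and using 10 mg of that per gram of feed. To secure the cure, I'll keep the monomer at 25 wt% and illuminate 1.1 mL of tubing, giving just over 20 minutes. Then I'll size 100 particles, aiming for a coefficient of variation below 10%, and check conversion by FTIR.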